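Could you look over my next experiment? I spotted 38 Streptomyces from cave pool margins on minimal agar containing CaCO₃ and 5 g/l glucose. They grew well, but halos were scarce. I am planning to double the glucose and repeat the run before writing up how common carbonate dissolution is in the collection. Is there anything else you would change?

Take the glucose out before you try adding more. Although sugar aids clearing on dilute nutrient agar, it can conceal most dissolvers on minimal agar, however well they grow.

Prepare each litre with 2 g CaCO₃, 10 g agar, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O. Run a parallel batch with 5 g/l glucose. Mention the nitrogen source in your methods, because ammonium salts can acidify growing cultures. With extra room, add 1:100 nutrient agar containing 2.5 g/l CaCO₃ and 2 g/l glucose, followed by its sugar-free counterpart.

Put all 38 on each medium, include uninoculated controls, and read growth and halos separately after four weeks at 28°C.

Suppression has not been widely tested, so compare how many of yours clear only without glucose and how many only with it. Present each medium's positive fraction, plus the fraction clearing any as a lower bound on laboratory capacity. Describe the remainder as showing no detectable dissolution on the media you name.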